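What does a weak result mean when only a strong treatment has been tried? Chemists who label ketones in natural organic matter get little product with too little reagent and, for unknown reasons, little with a large excess. An overdosed sample can therefore seem poor in ketones.

Similarly, a pseudomonad given a heavy ultraviolet dose may show no rise in mutants, although a light dose induces many. Excessive killing is probably responsible. In each case an overshoot is mistaken for a property of the sample.

**Worked case**

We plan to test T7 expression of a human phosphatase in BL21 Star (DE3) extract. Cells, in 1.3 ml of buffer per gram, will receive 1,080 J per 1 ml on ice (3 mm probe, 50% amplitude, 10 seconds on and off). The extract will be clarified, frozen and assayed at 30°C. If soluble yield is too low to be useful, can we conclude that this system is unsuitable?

The single strong treatment is sonication, at twice the optimum of roughly 540 J/ml. Yield will err low, and a workable system could be abandoned.

The parallels suggest lowering the dose, but extract offers a second remedy that they cannot predict. Run-off, a warm incubation that BL21 Star does not need at optimal energy, recovers activity after excessive energy. The two factors must therefore be judged together.

Prepare lysates at 270, 540 and 1,080 J/ml, and clarify each at 12,000 × g for 10 minutes at 4°C. Freeze half directly. Incubate the remainder for an hour at 37°C, respin and freeze. Measure soluble phosphatase in triplicate after 20 hours, expecting run-off to help at the highest energy. Judge the system by the best of the six extracts.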